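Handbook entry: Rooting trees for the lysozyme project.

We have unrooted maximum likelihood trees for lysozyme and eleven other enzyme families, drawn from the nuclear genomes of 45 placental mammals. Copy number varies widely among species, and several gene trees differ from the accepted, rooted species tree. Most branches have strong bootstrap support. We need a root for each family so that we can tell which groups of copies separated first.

These are mammalian nuclear genes, for which horizontal transfer between species is negligible. In prokaryotic families that do move sideways, parsimony roots improve when loss/duplication/transfer costs are changed from 1/2/3 to 1/2/5. Heavy transfer still pushes those roots toward the tips, making minimal ancestor deviation the better choice. That cause is absent here, so use ordinary duplication-loss reconciliation.

1. Keep one protein per locus and map it to its species, because isoforms would be mistaken for duplicates.
2. Leave transfers out of the model and retain the standard duplication and loss costs, because those events account for the varying copy numbers.
3. Score every branch as a possible root and take the cheapest, because a misplaced root usually requires extra events.
4. Repeat on bootstrap trees, because a wrong branch can create false duplications and losses. Inspect conflicts around rapid speciations too, since incomplete lineage sorting can do the same.
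5. Record all tied roots, because the score gives no grounds for choosing among them.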